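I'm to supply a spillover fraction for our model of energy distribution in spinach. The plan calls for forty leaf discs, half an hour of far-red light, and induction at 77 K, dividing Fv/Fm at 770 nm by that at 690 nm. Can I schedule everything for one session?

That depends on a single wavelength reporting a single component of a mixture. Whatever else registers there gets booked to the target. Spores lacking dipicolinic acid can seem well stocked because unidentified material absorbs in the same ultraviolet reading. My stowaway would be direct PSII light in the PSI channel. Its high Fv/Fm would have me handing the modellers too much spillover.

Going out to 770 nm won't shake it off. In leaves, PSII's tail persists after PSI fades, leaving the cleanest point near 750 nm. So I'll book a pilot first: Fv/Fm at 690 nm and every 10 nm across 730–780, plus the Fm spectrum. I'll use both to fit a smooth tail, run the forty discs at the Fv/Fm minimum, and correct for the fitted PSII share there.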